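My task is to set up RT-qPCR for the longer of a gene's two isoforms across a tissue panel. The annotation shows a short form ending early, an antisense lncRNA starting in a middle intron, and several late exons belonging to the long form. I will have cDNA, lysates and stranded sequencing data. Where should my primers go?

The late exons tempt me, but in mouse heart Trdn, a sense RNA starts beside an internal antisense promoter and shares them. Whether my gene does likewise is open, so I'll search the stranded reads for a new first exon there, with outgoing splices and no incoming ones.

If good coverage shows none, I'll use late exons. Otherwise I'll check the protein and try amplifying from before the promoter into an exon the short form lacks. I'll accept that pair only if it separates samples with long protein from those with the internal RNA but no long protein.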